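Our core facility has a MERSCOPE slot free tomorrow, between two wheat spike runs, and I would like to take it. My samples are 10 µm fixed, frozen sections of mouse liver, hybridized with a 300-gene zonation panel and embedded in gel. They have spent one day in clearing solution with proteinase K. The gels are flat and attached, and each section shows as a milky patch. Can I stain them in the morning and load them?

A hasty yes would treat those milky patches as harmless, when they probably contain undigested material that could obscure your transcripts.

Visible tissue can be acceptable in young wheat inflorescences. Their cell walls probably survive protease and detergent, so the sections can remain visible and still image well. They are therefore digested for a set time and judged by fluorescence. Your sections are mouse liver, which has no cell walls. Cloudiness there usually means leftover protein and lipid, which is exactly what clearing removes. The usual transparency endpoint applies, so proceed as follows.

1. Open the manufacturer's guide for your kit and for fixed, frozen tissue. Check that your enzyme amount, buffer and temperature match it.
2. Return the slides to clearing solution, with the gels submerged and the dishes sealed against evaporation.
3. Continue incubating within the guide's time and temperature limits, refreshing the solution and proteinase K as it directs.
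4. Inspect the sections daily against a dark background, and move on when they are transparent. If the patches persist, follow the guidance for resistant tissue or ask technical support.
5. Check autofluorescence, which is often strong in liver, and photobleach as the guide recommends. Bleaching reduces glow, but it does not replace digestion.
6. Wash, stain with DAPI and PolyT, and confirm under the microscope that the nuclei are distinct and the gel is still attached. Then load.
7. After decoding, review transcripts per cell and blank barcode counts, and check that known periportal and pericentral markers occupy their expected zones.

The fourth step matters most. Take tomorrow's slot only if the sections have turned transparent by then. Otherwise, book a later one, because a short wait costs much less than an imaging run with high background.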